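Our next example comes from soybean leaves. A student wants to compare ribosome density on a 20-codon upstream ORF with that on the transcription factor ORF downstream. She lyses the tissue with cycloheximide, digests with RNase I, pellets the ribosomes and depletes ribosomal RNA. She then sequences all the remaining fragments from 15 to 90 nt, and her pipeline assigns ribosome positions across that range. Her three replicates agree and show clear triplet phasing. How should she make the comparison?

Most of you would count the ribosomes assigned to each ORF, divide by the number of codons, and take the ratio. Before we accept that, ask whether any class of ribosome was left out.

That happens when someone keeps only fragments of 27 to 36 nucleotides. A ribosome waiting with an empty A-site protects only about 21 to 25, and you find those even with cycloheximide. They can be more common near start codons, so losing them probably shortchanges a tiny ORF. The evidence is mixed across labs, and you would check it by comparing short and long reads in your own material. A narrow window also drops ribosome pairs, which protect about 50 to 75 nucleotides.

Now look at what she sequenced and counted: everything from 15 to 90. Short footprints, long footprints and pairs all fit inside that range, so her size selection has removed none of them.

Your first instinct is therefore right. She calculates the two densities, divides one by the other in each replicate, and reports the ratio with its uncertainty.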